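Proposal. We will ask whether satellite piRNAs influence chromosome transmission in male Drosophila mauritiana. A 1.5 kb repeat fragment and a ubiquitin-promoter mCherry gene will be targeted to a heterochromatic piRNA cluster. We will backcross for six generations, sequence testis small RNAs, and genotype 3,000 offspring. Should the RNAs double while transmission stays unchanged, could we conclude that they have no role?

Review. The edit makes two changes at once, adding both the test sequence and a highly active promoter to normally repressed chromatin. The second may affect how transcripts of the first are produced or trafficked, so twice the RNA need not mean twice the activity. If the mCherry cassette does this, you would discard a real role, and 3,000 offspring would merely make the misleading estimate precise.

In melanogaster, a cluster insert can be overexpressed yet show no effect until its marker is deleted. Support for this is thin and the mechanism untested, and your species and promoter differ. Still, it is reason enough to withhold your conclusion.

Please make mCherry removable with loxP sites, excise it, segregate away Cre, and verify the allele by PCR. Repeat the sequencing and crosses beside the parental and marked lines. Add an independent increase from the native satellite, too. If you use Kipferl knockout, first demonstrate with replicates that the small RNAs rise in testes of the scored genotype. Should the marker-free allele raise them and still do nothing, report no effect at that dose and on that haplotype.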